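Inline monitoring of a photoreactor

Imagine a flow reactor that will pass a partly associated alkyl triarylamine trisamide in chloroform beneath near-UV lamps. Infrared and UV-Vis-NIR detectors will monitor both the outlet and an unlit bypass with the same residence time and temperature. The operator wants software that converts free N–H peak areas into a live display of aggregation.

The natural first attempt displays 1 − A/A₀ as aggregation, dividing free N–H area by its fully dissociated neutral value at matching concentration and path length. However, photo-oxidation also removes this signal, and losses far exceed detected radical levels. Radicals may each influence several neutral molecules, or the count may overlook reacted ones.

Program a check for extra N–H loss with new 1566 cm⁻¹ and 820 nm absorption relative to the bypass. Whenever it triggers, display "bonding at most Y%", apply no radical correction, and withhold "aggregated" pending independent structural confirmation.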